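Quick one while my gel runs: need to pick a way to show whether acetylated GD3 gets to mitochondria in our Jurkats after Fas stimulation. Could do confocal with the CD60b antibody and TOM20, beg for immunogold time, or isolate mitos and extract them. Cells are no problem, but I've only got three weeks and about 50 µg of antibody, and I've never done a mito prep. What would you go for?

I'd isolate mitos and extract them. CD60b antibodies can also bind glycoproteins, so neither confocal nor immunogold can show that the signal is acetylated GD3.

Spend week one practicing anti-TOM22 bead isolation, blotting for ER, Golgi and plasma membrane contamination, which can confuse a first prep. Then compare stimulated and unstimulated preps, starting around 100 million cells each. Extract in chloroform/methanol and run LC-MS or TLC overlay against a standard, normalized to mitochondrial protein. Keep buffers near neutral, since alkali removes the acetyl group. Without LC-MS, reserve most of your antibody for overlays.

Use confocal alongside to choose a time point:

1. Treat with an agonist such as CH11 at about 100 ng/mL for 0, 0.5, 1, 2 and 4 hours. CH11 is a mouse IgM, as CD60b antibodies usually are, so your secondary would see both. Unless your CD60b is directly labeled, use crosslinked FasL instead.
2. Settle the cells on poly-L-lysine and fix in 4% methanol-free formaldehyde for 15 minutes.
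3. Test gentle permeabilization, starting around 0.005% digitonin or 0.05% saponin. Avoid methanol and Triton, which extract gangliosides.
4. Titrate CD60b at 5, 10 and 20 µg/mL. A 30 µL drop at 10 µg/mL uses just 0.3 µg. Pair it with rabbit anti-TOM20 and cross-adsorbed secondaries.
5. Include isotype, single-stain and unpermeabilized controls, plus mild alkali after fixation, which should abolish acetyl-dependent staining on lipid and protein alike. Staining that survives chloroform/methanol extraction suggests protein.
6. Collect z-stacks of about 30 cells per condition in three experiments, and compare Manders coefficients with unstimulated cells, excluding the surface rim.

Jurkats have little cytoplasm, and their mitochondria cluster near the Golgi during apoptosis, so overlap can rise through crowding alone. Add GM130 to one set and score cells before they shrink.

Leave immunogold for later, since optimization could consume your time and antibody. If the preps aren't clean in time, report the confocal as CD60b reactivity associated with mitochondria.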